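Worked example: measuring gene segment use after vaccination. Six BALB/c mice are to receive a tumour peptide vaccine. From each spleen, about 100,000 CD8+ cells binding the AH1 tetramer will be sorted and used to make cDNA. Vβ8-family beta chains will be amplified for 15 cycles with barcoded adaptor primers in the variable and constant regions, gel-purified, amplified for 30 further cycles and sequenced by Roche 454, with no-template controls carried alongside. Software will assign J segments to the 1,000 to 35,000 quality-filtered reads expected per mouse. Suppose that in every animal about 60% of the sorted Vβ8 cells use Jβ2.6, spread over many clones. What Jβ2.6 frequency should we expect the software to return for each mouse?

The detail that stands out is the 45 cycles of PCR, since small differences in amplification efficiency compound and could distort read frequencies. To shift this result, however, the procedure would have to favour or disfavour Jβ2.6 chains as a class.

The primers sit in the variable and constant regions, so the J segment lies inside the amplicon and plays no part in primer binding. All the products come from one V family and are nearly the same length, giving amplification and gel purification little basis for separating them by J. Individual clones may be overrepresented through early PCR luck or higher transcript levels, but with about 100,000 sorted cells and Jβ2.6 spread over many clones, those fluctuations largely average out. The characteristic 454 errors, insertions and deletions in homopolymer runs, can create false CDR3 variants but seldom prevent recognition of a J segment, which is matched over dozens of bases.

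Read sampling adds a binomial standard error of √(0.6 × 0.4/n). This is about 1.5 percentage points at 1,000 reads and 0.3 points at 35,000, giving 95% ranges of roughly 57–63% and 59.5–60.5%, respectively. Variation among clones will widen these somewhat without pushing them in a consistent direction.

The software should therefore return **about 60% Jβ2.6 for each mouse**, give or take a few percentage points, making it the dominant J segment among Vβ8 reads in all six animals.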